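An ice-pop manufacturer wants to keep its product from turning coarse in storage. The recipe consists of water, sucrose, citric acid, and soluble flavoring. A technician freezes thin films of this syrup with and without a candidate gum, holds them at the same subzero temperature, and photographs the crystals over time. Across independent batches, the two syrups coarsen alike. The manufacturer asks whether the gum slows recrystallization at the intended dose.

Large crystals grow at the expense of small ones, so after a fixed time the control reaches a grain size G₀. An additive multiplies this by a factor r, giving r = G(additive)/G₀.

That factor applies to the mixture tested. Cells can change it, which is why a frozen cell suspension also needs the ratio G(additive + cells)/G(cells).

This recipe contains no cells, and the films already match the product. The single ratio G(gum syrup)/G(plain syrup) therefore suffices. With r indistinguishable from one, report no detectable inhibition at this dose and temperature.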